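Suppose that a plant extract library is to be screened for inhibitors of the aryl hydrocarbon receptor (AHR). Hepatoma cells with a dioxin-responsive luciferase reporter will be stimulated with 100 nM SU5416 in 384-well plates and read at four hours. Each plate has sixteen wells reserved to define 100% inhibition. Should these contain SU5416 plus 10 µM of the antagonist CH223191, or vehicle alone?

The first option fixes one end of a scale by assuming that a reference inhibitor works completely. An inhibitor's reputation, however, is earned against particular stimuli. Against a different one it may do little, even in great excess, and every value scaled to it is then distorted.

Should the CH223191 wells stay bright, the gap between 0 and 100% inhibition would shrink towards the noise. Feeble extracts would look powerful, and sound plates would fail quality control.

Use vehicle. In brief hepatoma assays, SU5416 can largely resist CH223191, for unknown reasons, although its signal depends on AHR. Retention of 80 to 100% is a sensible planning guess. Since laboratories disagree on this, run a pilot plate, titrating the antagonist against SU5416 and, as a positive control for blockade, against 1 nM TCDD. Calculate the retained fraction as (combination − antagonist alone) / (agonist alone − vehicle). If only TCDD is well inhibited, drop CH223191 as the reference for this screen, and establish that the SU5416 signal needs the receptor by comparing wild-type with AHR-deficient cells.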